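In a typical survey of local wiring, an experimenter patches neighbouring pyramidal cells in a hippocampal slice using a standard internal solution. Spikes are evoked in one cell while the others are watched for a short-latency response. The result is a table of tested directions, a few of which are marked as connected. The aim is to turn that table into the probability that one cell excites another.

Interleave standard and ATP/GTP-free pipettes in separate, matched slices before treating the detected fraction as connectivity. The reason follows from how a detection arises.

A connection must exist in the slice, with probability p. It must keep transmitting after the pipettes arrive, with probability s, and its response must clear the noise, with probability d. For k detections in N directions, k/N therefore estimates p × s × d.

Quiet recordings improve d but reveal nothing about s. Pipettes approach under positive pressure, and spilled nucleotides may suppress transmission before the first sweep. More pairs only sharpen the estimate of the same product.

Matching age, temperature, subregion, spacing and recording quality holds p and d roughly constant, provided you monitor rundown. Then R = (k/N without nucleotides) ÷ (k/N with them) estimates the ratio of the two s values. Collect about 500 directions per solution to distinguish 1% from 4%, and allow for clustering by animal. An interval wholly above one indicates masking.

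In rat CA3, expect R could be severalfold. The evidence is thin and the spill mechanism unproven, so measure R in your own preparation.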